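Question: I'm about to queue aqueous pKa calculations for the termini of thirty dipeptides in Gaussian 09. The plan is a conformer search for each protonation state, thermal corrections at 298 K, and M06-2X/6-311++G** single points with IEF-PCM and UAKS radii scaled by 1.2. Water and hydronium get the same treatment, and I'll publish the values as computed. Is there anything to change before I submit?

Best answer: Look at the combination of absolute values and a model that draws an envelope around each charge state. No such envelope holds all the electrons. When the share left outside changes across a reaction, the way the model deals with it can push every result in one direction.

For free amino acids, your settings can give pKa values about two units too high, with this as the probable reason. Dipeptides also form zwitterions and anions, so I suspect you would make their termini look too reluctant to lose protons, although that isn't established.

In unfitted amino acid work, D-PCM with explicit escaped-charge compensation is more accurate by roughly 0.5–1 unit, and loses its lead if the compensation is dropped. Try it first on a few measured dipeptides, such as glycylglycine and alanylalanine. Keep your basis, and use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, recomputing water and hydronium too. Compare its signed errors with those of IEF-PCM, separately for each terminus, and submit the thirty with whichever variant comes closer.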